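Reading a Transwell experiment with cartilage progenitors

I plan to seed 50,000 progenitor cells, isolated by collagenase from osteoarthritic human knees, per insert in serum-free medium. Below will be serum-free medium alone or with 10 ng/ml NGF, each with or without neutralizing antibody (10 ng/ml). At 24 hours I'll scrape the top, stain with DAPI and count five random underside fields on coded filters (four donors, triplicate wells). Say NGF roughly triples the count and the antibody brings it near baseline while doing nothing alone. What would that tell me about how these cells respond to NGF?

That result would tell you that NGF stimulates these progenitors to migrate across the filter, and that neutralizing NGF blocks the response.

The serum-free wells establish how many cells cross unprompted, and adding NGF below raises that number about threefold. The antibody's reversal ties the increase to NGF itself, as opposed to something else in the preparation. Its lack of effect alone argues against the reversal being due to toxicity or a general loss of motility. Coding the filters and choosing fields at random keep your expectations out of the counts.

Since NGF is a growth factor and you are counting nuclei, it is natural to ask whether the extra cells arose by division. To triple the count that way, NGF would have to drive about 1.6 additional doublings within 24 hours, equivalent to a cycle of roughly 15 hours with every cell participating from the start. Primary adult cartilage progenitors generally take a day or more to double even in serum. Yours will be in serum-free medium and will spend part of the assay attaching and crossing the pores. Division could contribute a little, but it cannot plausibly produce a threefold difference. For the same reason, the antibody could not erase that difference merely by slowing growth. You do not need a proliferation blocker to interpret this result.

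For the analysis, average the five fields for each filter and then the triplicate wells for each donor, and compare conditions within donors, giving four biological replicates. Show each donor's response so that readers can judge its consistency. If the pattern holds across them, you can report that 10 ng/ml NGF in the lower chamber increases migration of osteoarthritic cartilage progenitors about threefold over 24 hours.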